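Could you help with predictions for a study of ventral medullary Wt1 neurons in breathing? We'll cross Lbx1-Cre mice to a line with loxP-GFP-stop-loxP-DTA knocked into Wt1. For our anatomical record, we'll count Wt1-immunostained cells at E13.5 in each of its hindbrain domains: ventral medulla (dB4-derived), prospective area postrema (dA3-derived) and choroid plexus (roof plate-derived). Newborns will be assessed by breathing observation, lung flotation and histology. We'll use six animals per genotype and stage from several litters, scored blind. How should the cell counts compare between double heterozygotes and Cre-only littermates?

Double heterozygotes should have far fewer Wt1-positive cells in the ventral medulla, probably almost none, while area postrema and choroid plexus counts should match Cre-only littermates.

Could the toxin also kill those two populations and confuse the breathing results? That would require Cre in their lineages, because DTA is made only where the Wt1 locus is active and the stop cassette has been removed. Lbx1 marks class B neurons, including dB4, but not dA3 or roof plate derivatives, so both keep the cassette and survive. DTA acts within its own cell, sparing neighbours. Lbx1 comes on around E10 to E11, so ventral loss should be clear by E13.5.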